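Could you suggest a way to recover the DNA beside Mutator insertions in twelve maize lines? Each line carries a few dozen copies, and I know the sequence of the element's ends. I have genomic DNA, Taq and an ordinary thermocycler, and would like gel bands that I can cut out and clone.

Give an outward-facing element primer and a walker (ten degenerate bases, then a 3' six-base palindrome) the same 5' tail. Run 20 linear cycles at 72°C, then **only one to three annealing at 55–65°C**. Dilute 25-fold and reamplify for 26 cycles with the tail primer.

Expect discrete bands to be junctions. Counting walker sites in maize suggests that you need nesting, but background probably requires two inefficient walker events, whereas junctions require one. Evidence is limited, so check that neither first-round primer alone yields bands after reamplification. If the walker does, reduce permissive cycles.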